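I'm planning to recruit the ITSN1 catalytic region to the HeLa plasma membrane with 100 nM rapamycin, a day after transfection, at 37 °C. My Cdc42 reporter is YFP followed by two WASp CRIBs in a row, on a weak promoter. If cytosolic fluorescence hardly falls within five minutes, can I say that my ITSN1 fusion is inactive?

Think first about those two identical binders side by side. Multiplying a domain can magnify its unwanted affinities, and a reporter that arrives early has less left to move. Your CRIB pair may be caught by membrane lipids, although that is only a proposed cause. The fall would probably be understated, and you might discard a working activator.

So no, a flat trace wouldn't establish that. Tandem WASp CRIB is on the HeLa plasma membrane before stimulation, and a weak promoter doesn't stop it. Switch to a single CRIB on dimericTomato, which should lose about 30% of its cytosolic signal, twice what a plain single domain does. CRIB–YFP–CRIB is an alternative, at roughly 20%. Both only partly prevent the rim, so check resting cells against free fluorescent protein, and then judge your fusion alongside an ITSN1 construct known to work.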